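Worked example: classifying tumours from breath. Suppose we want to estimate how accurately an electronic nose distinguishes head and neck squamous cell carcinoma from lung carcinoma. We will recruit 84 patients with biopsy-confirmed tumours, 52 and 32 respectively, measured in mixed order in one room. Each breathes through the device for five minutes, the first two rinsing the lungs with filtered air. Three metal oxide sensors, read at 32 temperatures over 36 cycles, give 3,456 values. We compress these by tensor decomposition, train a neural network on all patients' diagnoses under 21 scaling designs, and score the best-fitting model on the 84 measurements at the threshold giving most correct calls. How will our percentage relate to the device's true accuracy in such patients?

I notice that the same 84 patients train the network, select among 21 designs, set the threshold and supply the score. Compression reduces the 3,456 values, but even a few dozen components let a network fit chance differences in so small a group. For this to be harmless, the model would need very little freedom, yet each selection step rewards fitting noise. I would roughly expect inflation of ten to several tens of percentage points.

I also wonder what the handling does. Filtered air washes out some endogenous volatiles along with room contaminants, the mouthpiece and tubing can adsorb or release compounds, and moisture and repeated heating shift metal oxide responses. These effects would have to track diagnosis to create false separation. With one procedure, one room and mixed order, they should mostly add noise.

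I therefore expect our percentage to overstate true accuracy substantially. It could reach 90% even if performance on new patients were no better than the 62% obtained by always calling head and neck cancer. I would use nested cross-validation by patient, repeating scaling, decomposition, model selection and threshold choice entirely within the training folds, then confirm the frozen model in new patients.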